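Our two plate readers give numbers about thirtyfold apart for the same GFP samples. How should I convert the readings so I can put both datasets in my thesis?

Convert both datasets to a common standard by running the same dilution series on each reader. A thirtyfold difference is normal, because fluorescence units are arbitrary and depend on gain, optics and detector.

Sodium fluorescein is the cheap choice. Make about ten twofold dilutions from 10 µM in PBS at pH 7.4, in triplicate with blanks, and protect them from light. Read the plate on both instruments using exactly the original settings, plate type and volume. Subtract the blanks and fit a line over the unsaturated range. Then subtract each experiment's own blank and divide by that reader's slope to get fluorescein-equivalent concentrations. Purified GFP of the same variant is better if the readers use different wavelengths or bandwidths, or if you want protein concentrations.

Check the conversion with a few GFP samples read on both machines. If you have no standard, a dilution series of your own GFP sample gives a perfectly usable conversion factor, provided the relationship is linear.

Look in the old files for automatic gain, since each gain setting needs its own calibration. If you cannot recover the settings, express each blank-subtracted reading relative to a control shared across plates. In the thesis, state which reader produced each dataset and how you converted it.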